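In a mouse with no adaptive immunity, a Borrelia mutant lacking an attachment protein can reach the same numbers as its parent. You might decide that the protein is needed only to evade immunity. Lower the inoculum, however, and the mutant falls far behind. At the higher dose, both probably approach the most that the host will carry.

So two things can score alike simply because the scale has run out.

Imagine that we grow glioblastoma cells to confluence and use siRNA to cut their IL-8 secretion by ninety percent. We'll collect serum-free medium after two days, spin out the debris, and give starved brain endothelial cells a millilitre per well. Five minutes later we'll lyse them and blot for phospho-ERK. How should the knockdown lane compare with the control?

Notice that we are again comparing a weakened version with the original at a single, ample dose. The millilitre of medium is the inoculum, the knockdown is the mutant, and the band is the bacterial count. Glioblastoma medium can still activate ERK when diluted fiftyfold, so there is plenty in reserve. The two lanes may well look alike, probably because the remaining IL-8 and its fellow secreted factors saturate the pathway. You would be tempted to say that IL-8 does nothing.

To see its contribution, you have to compare the media below saturation. Run a dilution series of control medium, and find where the band begins to fade while staying well above baseline. Then dilute both media by that same factor in serum-free medium, starting near 1:20 for this pairing. At that dilution, expect the knockdown band to be weaker but still present.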